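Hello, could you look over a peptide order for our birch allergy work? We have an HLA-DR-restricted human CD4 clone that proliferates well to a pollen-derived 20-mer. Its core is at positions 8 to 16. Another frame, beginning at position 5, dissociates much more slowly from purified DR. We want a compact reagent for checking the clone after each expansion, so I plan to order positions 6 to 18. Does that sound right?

I would order positions 4 to 18 as your working candidate. Your P1 is position 8, so this retains the native flank through P-4. Starting at 6 keeps the familiar P-2 and P-1 contacts, but discards two residues that may support your own register. That can cost severalfold in potency and lower the plateau, and glycine padding recovers only part of the loss.

Leave position 5 in place. Slow dissociation does not establish that the other frame competes, and removing its anchor may cost more than it gains.

1. Order peptides starting at 1, 4, 5 and 6, all ending at 18, with native cores and matching terminal chemistry.
2. Add a 4 to 18 control with glycines at 4 and 5 to separate length from side-chain effects.
3. Titrate these alongside the original 20-mer, fitting proliferation = baseline + (maximum − baseline) × dose / (EC50 + dose).
4. Choose the shortest that preserves both EC50 and maximum across repeats.

The P-4 default comes from limited mouse evidence, so let your clone decide. Suspect competition if disrupting the other frame improves activity.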